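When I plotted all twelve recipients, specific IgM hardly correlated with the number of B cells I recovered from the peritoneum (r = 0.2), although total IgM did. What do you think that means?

If these are B1 transfers into lymphocyte-deficient mice, your total count may be hiding the subset that responds. B1a recipients can end up carrying B1b cells too, through CD5 loss or contaminant outgrowth, and specific IgM may follow just one subset. This doesn't hold everywhere, so check it in your mice.

Specific IgM also depends on how many cells of the right clones each mouse received and expanded. Total IgM averages over all those clones, so it tracks overall engraftment better. Peritoneal B cells secrete little themselves, with most antibody coming from spleen and marrow.

I wouldn't build much on it yet, though. With twelve mice, an r of 0.2 has a 95% confidence interval of roughly minus 0.4 to 0.7, so it may not really differ from your total IgM correlation.

I'd check these in order:

- Gate B1 cells without CD5, then split by CD5 and plot specific IgM against B1a and B1b numbers separately, looking within each transfer group too.
- Replot on log axes, marking treatment group and sort day, and try Spearman's correlation. One or two poorly engrafted mice could be driving the total IgM relationship.
- Rerun the sera as dilution series on one plate, with a pooled standard and carrier-only wells. Readings near background or saturation would flatten a real correlation.
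- Divide specific by total IgM. A wide, reproducible spread would support differences in subset or clonal composition.

Next time, run specific and total IgM ELISpots on spleen and marrow, and count antigen-binding B cells in the lavage, correcting for the volume recovered. If specific spots track serum titers, the lavage total was simply a poor measure of responding cells. Meanwhile, don't normalize titers to total peritoneal counts.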